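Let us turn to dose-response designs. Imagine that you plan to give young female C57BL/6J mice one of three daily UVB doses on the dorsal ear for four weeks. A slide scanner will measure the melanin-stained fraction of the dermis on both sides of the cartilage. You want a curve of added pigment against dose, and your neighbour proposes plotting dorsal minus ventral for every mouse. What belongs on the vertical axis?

Plot the change from matched, unirradiated mice. In this strain, repeated dorsal UVB raises dorsal dermal melanin and pushes ventral dermal melanin below the untreated level. Your neighbour would count both movements as gain. The fall is known at 60 mJ/cm² of broadband UVB daily for 28 days, but it isn't established at other doses, so check each of yours. Include a zero-dose group with the same handling, stain everything together, and score dermis and epidermis separately. Then draw dorsal, ventral and two-face total curves, each against its own zero-dose value.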